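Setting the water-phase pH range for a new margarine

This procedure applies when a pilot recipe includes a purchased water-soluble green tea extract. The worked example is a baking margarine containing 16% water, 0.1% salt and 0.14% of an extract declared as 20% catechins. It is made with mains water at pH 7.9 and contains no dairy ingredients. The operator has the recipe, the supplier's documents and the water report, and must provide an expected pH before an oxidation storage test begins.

Base the prediction on the whole powder. Catechin pKa values near 8 suggest a pH of 6 to 7, but this can be two or more units too high.

1. Read the specification for acidulants, carriers and solution pH. A low active content suggests a formulated blend. Catechins are most stable near or below pH 4, so acid may have been added, and a few percent could consume the bicarbonate in mains water.

2. Divide the dose by the water fraction, because the extract concentrates in that phase. Here, 1.4 g/kg divided by 0.16 gives nearly 9 g/L.

3. Use roughly pH 4.3 as the planning value for a similar extract at this strength. The small amount of salt needs no correction. This value has a narrow basis, and supplier acidification has not been confirmed by analysis. Other brands, purified catechins, very alkaline water or milk solids may give a much smaller fall.

4. Dissolve the actual lot in process water at the calculated concentration and measure it before fixing limits. This reading replaces the planning value because it includes everything in the powder.

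5. Allow for changes in the water supply by preparing the same concentration in distilled water. If it starts below pH 4.5, titrate to 4.5 with standard sodium hydroxide. Multiply the titre in millilitres by the molarity and divide by the sample volume in litres to obtain milliequivalents per litre. If this exceeds the water's alkalinity in the same units, expect a pH below 4.5. Otherwise, expect a higher value.

6. Melt the finished margarine at 80 °C until it separates. Draw off the water and read it at room temperature beside an extract-free control, which shows how much change the extract caused.

7. Include a control acidified to the same pH in the storage test. Acidity alters metal solubility and catechin stability, so it can affect oxidation in its own right.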